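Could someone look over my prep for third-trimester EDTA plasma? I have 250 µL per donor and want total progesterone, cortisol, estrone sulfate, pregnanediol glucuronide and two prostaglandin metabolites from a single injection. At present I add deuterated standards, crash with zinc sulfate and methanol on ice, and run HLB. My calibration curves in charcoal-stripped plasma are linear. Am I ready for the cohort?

Pregnancy plasma is rich in binding proteins, and your crash can carry their bound hormones into the pellet. Spiked, stripped plasma may not reproduce that binding, and linear curves say little about recovery.

Digest first. After mixing in the standards, add 5 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, then shake hard at 37 °C for 15 minutes. This probably liberates analytes that would be trapped. Don't substitute phosphoric acid, which can cost you recovery.

Follow with 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. Shake, then spin at 3,200 × g, each for 10 minutes at 4 °C. Combine 375 µL of supernatant with 225 µL of water to reach about 25% methanol. Load onto 10 mg of conditioned HLB, wash with water and 5% acetonitrile, and elute with acetonitrile, using 500 µL each.

The supporting evidence is narrow, so split a pregnancy pool and compare native peak areas with and without enzyme before committing the cohort.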